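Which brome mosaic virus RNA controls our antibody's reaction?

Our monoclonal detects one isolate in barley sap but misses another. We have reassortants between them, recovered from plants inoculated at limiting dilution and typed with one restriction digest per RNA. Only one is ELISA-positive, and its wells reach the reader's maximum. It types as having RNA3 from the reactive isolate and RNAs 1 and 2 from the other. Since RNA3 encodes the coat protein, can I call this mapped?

RNA3 is a sensible candidate, but your evidence rests on one plant containing exactly what three digests say it contains. A dilute inoculum can still deliver both versions of an RNA, and uneven amplification can conceal even a substantial share of one. A saturated ELISA also cannot tell you whether all the virus reacts or only part of it.

Go back to the sap you assayed and sequence all three RNAs, together with your two parental isolates. Examine the chromatograms at positions that distinguish the parents. Two peaks at several positions along an RNA indicate that both versions are there. Record new substitutions too, especially in the coat protein.

Next, re-isolate through single lesions on a local-lesion host. Genotype several resulting lines and test each with a sap dilution series. Differences among them suggest that the source was mixed. Because they could all inherit the same mutation, also test an independently obtained reassortant and the opposite combination.

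I do not know how often digests miss mixtures in this virus, but typing known blends will give you your own detection limit. Call it mapped when reactivity consistently follows RNA3 in verified lines.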